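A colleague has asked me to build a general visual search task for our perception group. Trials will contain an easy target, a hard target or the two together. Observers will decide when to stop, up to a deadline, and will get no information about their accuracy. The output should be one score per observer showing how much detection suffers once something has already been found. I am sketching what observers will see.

What will someone think after several fruitless seconds? If I have guaranteed a target, they will think they missed it and carry on. After a find, my guarantee gives them no such push. It therefore boosts single-target accuracy and leaves double finds roughly where they were. The score, easy-alone accuracy times hard-alone accuracy minus both-found accuracy, would partly measure my own instructions.

So I will say that any trial could have nothing to find, strip guarantees from every screen, and allow an empty response. A few target-free trials will make that statement true.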